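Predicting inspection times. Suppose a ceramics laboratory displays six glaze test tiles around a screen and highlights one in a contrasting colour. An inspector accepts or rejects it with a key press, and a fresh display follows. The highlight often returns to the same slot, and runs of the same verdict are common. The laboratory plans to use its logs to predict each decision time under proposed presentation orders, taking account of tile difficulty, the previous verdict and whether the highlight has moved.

Such forecasts depend on how earlier verdicts carry over. In sparse colour pop-out search, repeating the last response saves tens of milliseconds at an unchanged position and next to nothing elsewhere. Responses two or more trials old, however, give some benefit across positions. Tile inspection is similar enough for this to be plausible, and a predictor using only the previous verdict would omit it.

Begin with pairs of decisions made at different slots. Calculate each inspector's mean time for changed verdicts minus that for repeated verdicts, at lag 1 and pooled over lags 2 to 8. A slot-specific model is adequate if both group confidence intervals exclude a practically useful saving.

Failing that, give every slot a starting bias b in an evidence-accumulation model, updated after each decision:

b ← λb + αrw.

Here λ is retention, α is step size, and r is +1 for accept or −1 for reject. Fit three weightings: w = exp(−d/σ), with d the distance from the highlight and σ a fitted range; w = 1 everywhere; and w = 1 at the highlight but zero elsewhere. Keep all other rules alike.

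The laboratory should then run each proposed order, in full, through the version with the lowest AIC.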